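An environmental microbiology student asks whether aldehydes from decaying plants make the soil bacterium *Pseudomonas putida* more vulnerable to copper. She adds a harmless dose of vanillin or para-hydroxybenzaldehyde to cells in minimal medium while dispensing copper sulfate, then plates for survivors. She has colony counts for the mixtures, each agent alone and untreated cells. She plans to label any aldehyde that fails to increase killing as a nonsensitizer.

Survival under copper can rise or fall with the same aldehyde, depending on when it is added.

**What could her design miss?** It could miss compounds needing a head start. In *Mycobacterium tuberculosis*, para-hydroxybenzaldehyde sensitizes after pretreatment but seems protective when added simultaneously.

**Should she pretreat with everything instead?** No. Methylglyoxal shows the opposite pattern there, and this limited evidence cannot predict *Pseudomonas*.

**How should she decide?** She should run 24-hour pretreatment beside simultaneous addition, with time-matched controls, calculating log10(mixture / aldehyde alone) − log10(copper alone / untreated) for each. Repeatedly negative values establish sensitization for that schedule.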